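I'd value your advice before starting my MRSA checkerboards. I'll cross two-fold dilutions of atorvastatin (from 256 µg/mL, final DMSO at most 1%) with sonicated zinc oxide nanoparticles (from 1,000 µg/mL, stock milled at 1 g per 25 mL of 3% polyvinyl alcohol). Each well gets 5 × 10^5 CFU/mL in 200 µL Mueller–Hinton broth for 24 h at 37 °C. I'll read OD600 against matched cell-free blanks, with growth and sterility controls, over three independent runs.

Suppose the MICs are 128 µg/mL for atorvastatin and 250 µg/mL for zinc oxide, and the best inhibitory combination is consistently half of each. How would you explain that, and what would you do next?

A checkerboard asks whether two agents achieve more together than you would expect from swapping part of one dose for an equivalent part of the other. You divide each concentration in the inhibitory mixture by its MIC alone and add the fractions. Here, 64/128 plus 125/250 gives an index of 1.0.

Could the DMSO or polyvinyl alcohol be contributing? Your zinc oxide stock is 40 mg/mL, so the polymer falls to 0.075% in the top well and about 0.02% at the MIC. That is far too little of a fairly inert polymer to inhibit growth, and S. aureus grows well in 1% DMSO, so neither explains these endpoints.

I'd call the result additive, or "no interaction" by the usual convention, since synergy requires an index of 0.5 or less. Each agent supplies about half the inhibition needed, with no sign that either potentiates the other.

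Next, I'd plate the inhibited wells and run time-kill curves on each agent and the 64 plus 125 µg/mL mixture, to learn whether it kills or only arrests growth.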